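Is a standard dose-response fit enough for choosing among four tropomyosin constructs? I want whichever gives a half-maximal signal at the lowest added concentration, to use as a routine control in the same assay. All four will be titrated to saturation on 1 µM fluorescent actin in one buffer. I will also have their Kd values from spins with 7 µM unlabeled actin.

Your criterion is added concentration, which you know from pipetting, and you will use the winner in the same assay. Constants from concentrated, unlabeled actin can mislead when they are used to calculate occupancy on dilute, labeled filaments, so claims per bound molecule need binding measured under matching conditions. You are making no such claim, and your Kd values never enter the ranking.

Fit signal against total added construct, read off each midpoint with its uncertainty, and describe it as potency in this assay. Skip the extra spins and choose the lowest midpoint.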